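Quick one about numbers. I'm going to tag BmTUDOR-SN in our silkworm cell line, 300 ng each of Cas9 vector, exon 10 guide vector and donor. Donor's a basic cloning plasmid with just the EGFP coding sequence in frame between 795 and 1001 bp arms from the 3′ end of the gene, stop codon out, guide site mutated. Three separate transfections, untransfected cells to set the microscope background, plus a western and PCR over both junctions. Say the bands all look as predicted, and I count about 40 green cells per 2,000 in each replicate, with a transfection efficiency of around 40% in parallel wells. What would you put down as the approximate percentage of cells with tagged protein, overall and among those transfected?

Your donor has no promoter of its own, and its arms come from the 3′ end of the gene, so they don't bring the native promoter with them. To be expressed appreciably, EGFP needs to land in frame in an active gene. Recombination at the exon 10 cut does that, and with the stop codon removed you get a fusion made from the endogenous locus. The mutated guide site then protects the edited allele from being cut again. Green fluorescence is therefore a reasonable cell-by-cell readout of tagging.

Untransfected cells only account for autofluorescence, so I did wonder whether free or randomly integrated donor could contribute green cells. For that to change the estimate, a good share of your 40 would need to get both transcription and usable translation from a promoterless fragment. Stray plasmid expression should be weak, and random insertion into an expressed gene in the right orientation and frame should be much rarer than what you are counting. Correct PCR products at both junctions would show that targeting occurred, and a western with the predicted fusion band would show that the EGFP is on the intended protein. With those results, I would take the count at face value.

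That gives 40 out of 2,000, or 2% overall. Dividing by the transfected fraction of 0.4 gives 5%, equivalent to 40 green cells among roughly 800 that took up DNA. Plasmids delivered in the same mix mostly enter the same cells, so you only need to apply that correction once.

Pooling the three replicates gives about 120 positives in 6,000 cells, for a rough 95% counting interval of 1.6 to 2.4%. The second figure is a little softer because the efficiency comes from parallel wells. I'd put down about 2% of all cells, and roughly 5% of transfected cells, as carrying tagged BmTUDOR-SN.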